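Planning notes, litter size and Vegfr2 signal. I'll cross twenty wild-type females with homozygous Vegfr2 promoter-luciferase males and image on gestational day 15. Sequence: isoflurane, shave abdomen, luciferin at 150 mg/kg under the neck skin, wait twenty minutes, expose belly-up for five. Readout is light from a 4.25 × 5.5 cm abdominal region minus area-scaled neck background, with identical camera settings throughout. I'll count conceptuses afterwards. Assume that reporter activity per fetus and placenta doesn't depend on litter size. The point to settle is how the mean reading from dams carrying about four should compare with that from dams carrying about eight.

Let's follow the luciferin. It leaves the neck depot, enters the dam's blood and crosses the placentas. Every conceptus carries one paternal reporter copy, while the dam has none. Could her tissues still glow enough to matter? To flatten the comparison, their emission would have to rival the litter's. Spontaneous chemiluminescence is normally orders of magnitude weaker than luciferase driven by a vascular promoter in growing fetuses and placentas, and we subtract background as well. We can dismiss that.

Next, does a fetus among eight experience different conditions from one among four? Each has its own placenta, the dose scales with maternal weight, and roughly 4 to 5 mg of luciferin is far more than the reporters consume. Placental transfer may limit brightness, but it does so per conceptus. The twenty-minute wait allows distribution, and provided we keep the dams warm and breathing steadily, anaesthesia should affect both groups similarly.

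Finally, we follow the photons out. Deep conceptuses look dimmer than superficial ones, and a crowded uterus may hide some behind others. To erase the difference, doubling the litter would have to halve the light recovered from each. That is unlikely at day 15, when the horns spread across the abdomen and a fuller uterus also presses against the wall. Our region covers essentially all of it, so position should mainly add scatter between dams.

We should expect dams carrying about four to give roughly half the mean background-corrected signal of dams carrying about eight, although individual readings may overlap.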